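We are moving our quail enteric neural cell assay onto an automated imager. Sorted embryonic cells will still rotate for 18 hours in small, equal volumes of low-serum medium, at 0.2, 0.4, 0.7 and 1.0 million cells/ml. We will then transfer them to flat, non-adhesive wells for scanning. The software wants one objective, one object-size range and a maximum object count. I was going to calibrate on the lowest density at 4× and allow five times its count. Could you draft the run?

Calibrate the optics and object limit on the highest density. Your fivefold allowance assumes constant aggregate size, but you should expect similar diameters at 0.2 and 0.4 million, smaller ones at 0.7 and the smallest at 1.0. More cells divided into smaller packages could overrun your limit while also slipping below your size range.

1. Set the densities from counts made after recovery from sorting. Use the same sorted fraction and rotation speed, and stagger starts if scanning is slow, because aggregates keep growing beyond 18 hours.

2. Pilot 0.2 and 1.0 million. The expectation rests on one laboratory's measurements of round aggregates, with number described only qualitatively, so you need your own magnitude.

3. Try 20× phase contrast on the dense sample and confirm that the software separates small neighbours. Lock the inclusion rules, with a separate class for small or loose clusters. Deleting those could conceal the size change.

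4. Estimate the load. As these cells barely divide, the dense-to-sparse count ratio at equal packing is 5 × (dense incorporated fraction/sparse incorporated fraction) × mean(sparse diameter³)/mean(dense diameter³). If incorporation matched and diameters dropped by a fifth, that would be nearly ten. Remove the object cap, or set it well above your estimate.

5. Let the sparse sample determine the number of sizing fields. You want at least 50 aggregates, so two per field would mean 25 fields.

6. To size aggregates, settle them for five minutes, transfer the bottom 20 µl and swirl them to the centre. To obtain totals, transfer a whole parallel culture and tile the entire well. Extrapolating from central fields would inflate the count.

7. Repeat on independent sorts. If the dense wells show smaller aggregates but no more than five times as many, inspect them for dead cells and leftover single cells.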